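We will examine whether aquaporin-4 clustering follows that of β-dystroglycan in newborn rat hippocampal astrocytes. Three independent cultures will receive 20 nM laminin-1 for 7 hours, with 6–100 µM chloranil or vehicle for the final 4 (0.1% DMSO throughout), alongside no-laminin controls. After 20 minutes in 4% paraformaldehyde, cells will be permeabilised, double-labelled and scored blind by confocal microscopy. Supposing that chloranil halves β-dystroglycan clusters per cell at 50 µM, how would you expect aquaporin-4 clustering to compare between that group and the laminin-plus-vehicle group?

Let's draw the chain first. Laminin binds α-dystroglycan, which holds β-dystroglycan, and that connects through dystrophin and syntrophin to aquaporin-4. Laminin gathers this whole assembly into patches, so removing half the scaffolds should remove many of the channel clusters too.

Could aquaporin-4 stay behind once its anchor disperses? Even at a slow membrane diffusion coefficient of roughly 0.001–0.01 µm²/s, we get escape from a micrometre-sized patch within minutes, against four hours of treatment. Clusters formed during the first three hours therefore have time to disperse. Aquaporin-4 does form its own arrays, but these should mainly contribute a baseline that we also see without laminin.

We should also ask whether chloranil simply poisons the cells, since it is a quinone that reacts with thiols. At 50 µM in roughly 0.5 mL, we supply 25 nmol, against perhaps 1 nmol of cellular glutathione, so the amount alone does not guarantee safety. However, chloranil also hydrolyses and reacts with the medium, probably over minutes to tens of minutes, and that medium exceeds the cell volume roughly a thousandfold. Much of the dose should be spent outside the cells, and astrocytes have strong antioxidant defences. We are also counting clusters per cell, so losing some cells would not itself halve the score. The remaining cells would have to be widely injured or retracted, which is less likely and should be conspicuous by confocal microscopy. Cell area and a dye-exclusion check would address that, although such injury would also lower both markers together.

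We should therefore expect clearly fewer aquaporin-4 clusters with 50 µM chloranil than with laminin plus vehicle, roughly half as many, moving towards the no-laminin level. The fall may be somewhat smaller if the laminin-independent baseline is appreciable, and the surviving clusters should still largely colocalise with β-dystroglycan.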